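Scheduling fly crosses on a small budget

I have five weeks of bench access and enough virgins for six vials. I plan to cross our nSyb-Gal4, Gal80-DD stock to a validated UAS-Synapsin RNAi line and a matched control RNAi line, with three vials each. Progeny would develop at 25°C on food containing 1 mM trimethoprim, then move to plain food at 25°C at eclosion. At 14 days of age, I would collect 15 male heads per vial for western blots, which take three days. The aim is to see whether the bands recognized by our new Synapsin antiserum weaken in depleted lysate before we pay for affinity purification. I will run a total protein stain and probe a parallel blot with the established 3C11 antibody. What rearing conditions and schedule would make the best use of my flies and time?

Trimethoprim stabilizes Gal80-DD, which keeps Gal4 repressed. That repression need not be complete, though. Gal4 is quite active at 25°C, and embryos and pupae do not eat the drug, so some knockdown could begin before eclosion. Would that matter? It would if you were attributing a phenotype to adult loss of Synapsin, or if early loss killed the flies. Cooler rearing to lower Gal4 activity might then be worth the delay. But flies lacking Synapsin are viable, and your blot only needs heads with less antigen, whenever the depletion began.

Rearing at 18°C would take about three weeks, pushing your aging and blots past the end of bench access. At 25°C, ten days of development, fourteen of aging and three of blotting use 27 of your 35 days.

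I would keep your plan. Set all six crosses now, move the new adults to plain food around days 10 to 12, and collect heads two weeks later. The parallel 3C11 blot will confirm depletion, and the total protein stain will let you compare the new antiserum's bands fairly.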